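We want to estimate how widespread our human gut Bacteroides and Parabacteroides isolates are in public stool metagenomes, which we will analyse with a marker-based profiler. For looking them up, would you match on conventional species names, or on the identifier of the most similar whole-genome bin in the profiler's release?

Use bin identifiers, but confirm them through the profiler before looking anything up. It can consistently report one bin's genomes under a second identifier, even in the same release, giving you false zeros or the wrong bin's prevalence.

Make synthetic reads from several isolates per bin, skipping no bin, and from isolates below your similarity threshold. Analyse each separately with your metagenome setup. The evidence is scant and the gain in accuracy unmeasured, but the cost is modest. Switch to the profiler's identifier wherever it consistently differs, and use it for below-threshold isolates as well.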